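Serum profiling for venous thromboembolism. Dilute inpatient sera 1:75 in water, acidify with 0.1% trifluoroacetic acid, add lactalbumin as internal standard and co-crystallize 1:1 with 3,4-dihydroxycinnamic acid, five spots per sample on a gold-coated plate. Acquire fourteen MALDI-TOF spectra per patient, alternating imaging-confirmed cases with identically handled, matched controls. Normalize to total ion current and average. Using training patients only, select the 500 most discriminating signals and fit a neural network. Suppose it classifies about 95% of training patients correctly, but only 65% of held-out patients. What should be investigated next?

MALDI intensity reflects how much of a species is present and how well it co-crystallizes and ionizes against its competitors. In diluted whole serum, abundant proteins dominate, so scarce clot-derived products will mostly be hidden. Acute-phase proteins or anticoagulant treatment could also distinguish cases without being specific to thrombosis. However, a consistent difference of that kind should carry over to held-out patients, so it would affect interpretation more than it would explain this gap.

Measurement noise could conceivably overwhelm the profiles, since crystals are uneven. Averaging fourteen spectra reduces independent noise about 3.7-fold, and five spots reduce spot-specific noise about 2.2-fold. A rough single-spectrum variation of 20–30% would therefore fall to around 5–13%, below the usual between-patient variation of many serum proteins. Normalization helps further, and alternating samples keeps drift from tracking diagnosis. Noise would need to be considerably larger to dominate, which is unlikely for well-resolved peaks and is easily checked from the existing spots and lactalbumin signal.

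The larger concern appears on imagining that no thrombosis signature exists. Choosing 500 signals from thousands and fitting a flexible network could still give 95% training accuracy through chance differences between patients, while held-out accuracy would sit near 50% for balanced groups. The observed 65% might be weak signal or luck: with, say, 40 held-out patients, its 95% interval would be roughly 50–80%.

Overfitting in feature selection and model fitting should therefore be investigated next. Merge correlated signals into peaks, and compare much smaller panels and penalized logistic regression using nested, patient-level cross-validation, repeating selection within every fold. Run the whole pipeline with permuted diagnoses to establish chance performance, then test one locked model on fresh patients. Until then, 65% is the best estimate of accuracy, and the gap gives no reason to redesign the acquisition.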